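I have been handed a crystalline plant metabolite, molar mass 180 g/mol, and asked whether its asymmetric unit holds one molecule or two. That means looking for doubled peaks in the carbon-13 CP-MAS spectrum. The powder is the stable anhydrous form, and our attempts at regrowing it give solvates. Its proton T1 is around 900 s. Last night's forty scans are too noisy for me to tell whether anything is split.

Another night would improve sensitivity by only 40%, so I need faster relaxation. Dry milling with paramagnetic copper can bring T1 near 1 s without changing the form or dissolving anything. I'll ball-mill 200 mg with 2.4 mg of anhydrous CuCl2 (1.6 mol%) at 30 Hz for 30 minutes. The recipe is not widely tested, so I'll compare diffraction patterns before and after, and watch for NMR broadening that could hide splittings. If the solid survives, I'll remeasure T1 and wait 1.3 times that between scans.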